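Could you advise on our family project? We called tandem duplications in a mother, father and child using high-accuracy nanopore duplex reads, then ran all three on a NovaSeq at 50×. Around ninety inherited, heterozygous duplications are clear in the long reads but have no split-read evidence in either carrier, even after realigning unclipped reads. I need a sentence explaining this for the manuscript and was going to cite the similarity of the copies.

Hold that sentence until you have two numbers per junction. Relatives can share a hard-to-sequence breakpoint, and most duplications like yours have junctions that a correct short read could reveal.

Start with trustworthy alleles, as any nanopore consensus error will distort both numbers. Take events 4 kb or more apart and assemble the carrier haplotype with 2 kb on each side. Keep those with one correctly sized event, at least three closely agreeing spanning reads, and no remaining variants.

The first number is expected support. Among all read-length windows across a breakpoint, what proportion align better once the duplication alone is added to the reference?

The second is how many NovaSeq reads, remapped to that allele, cross the breakpoint with no mismatch or indel. Locus depth cannot tell you this. Compare against each person's supported heterozygous duplications.

Cite copy similarity where the proportion is under 0.3, noting that coverage may also be poor. At 0.5 or above, fewer than five clean reads suggests poor sequencing, while plenty sends you to the aligner and caller settings. Report each fraction. If you have an accurate assembly, confirm that simulated reads of equal length and depth recover the distinctive junctions.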